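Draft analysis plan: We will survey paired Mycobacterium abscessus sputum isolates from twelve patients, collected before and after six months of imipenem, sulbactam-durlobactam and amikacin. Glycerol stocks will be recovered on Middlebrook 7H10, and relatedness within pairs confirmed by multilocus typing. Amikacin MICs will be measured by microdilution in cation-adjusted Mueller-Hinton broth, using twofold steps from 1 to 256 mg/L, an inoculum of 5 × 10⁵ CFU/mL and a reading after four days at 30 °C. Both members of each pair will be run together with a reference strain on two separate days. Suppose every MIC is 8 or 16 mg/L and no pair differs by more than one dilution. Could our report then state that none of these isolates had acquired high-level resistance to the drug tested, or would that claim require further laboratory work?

The claim concerns amikacin, the only drug whose MIC is measured, so the issue is whether high-level resistance could hide behind a result of 8 or 16 mg/L. In M. abscessus, such resistance usually comes from a mutation in the 16S rRNA gene, rrs. The organism has a single rRNA operon, so there are no susceptible copies to mask the mutation, and MICs typically exceed the top of this dilution range. That would be unmistakable beside the proposed values, whereas a one-dilution difference is ordinary assay variation.

A four-day reading would be too early to exclude inducible macrolide resistance, but target-site amikacin resistance is constitutive and needs no extended incubation. Inducible intrinsic defences can modify amikacin susceptibility, but they are a different matter from acquired high-level resistance. Poor growth could give falsely low MICs, although a valid reading already requires adequate growth in the drug-free well. The medium, inoculum and temperature are standard, and the reference strain and second day guard against a faulty run.

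Loss of resistance during recovery is also unpersuasive, since a chromosomal mutation should persist through freezing and brief drug-free culture. A rare resistant subpopulation in the lung could escape sampling, but that limits conclusions about the patients' whole infections, and the statement is about the isolates. Likewise, multilocus typing might miss replacement by a close relative, yet no later isolate is highly resistant whatever its ancestry. The companion drugs could have influenced what was selected in the patient, but they are absent from the test wells. Sequencing rrs would therefore add little to a phenotype that has been measured directly.

The report can make the claim with high confidence and without further laboratory work: none of the post-treatment isolates from these twelve patients had acquired high-level amikacin resistance, with all MICs at 8 or 16 mg/L and paired values within one dilution.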